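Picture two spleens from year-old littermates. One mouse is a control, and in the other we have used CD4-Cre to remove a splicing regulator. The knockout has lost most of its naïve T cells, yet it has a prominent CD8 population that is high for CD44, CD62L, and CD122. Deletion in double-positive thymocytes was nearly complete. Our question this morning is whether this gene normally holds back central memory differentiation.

Before you say yes, ask whose descendants those cells are. Cre misses a few thymocytes. If the mutants fade away, those few can multiply into the gap, acquiring memory markers as they go. So sort the naïve and CD44-high subsets, CD4 as well as CD8, and run PCR for floxed and deleted alleles. Check young mice too, even when their percentages look normal. If this population has kept the gene, you have learned that mutants fail to persist or compete. You have learned nothing about their becoming memory cells.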